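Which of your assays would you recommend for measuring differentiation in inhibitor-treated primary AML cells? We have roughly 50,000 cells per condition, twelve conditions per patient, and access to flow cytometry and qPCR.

I would use flow cytometry, with one multicolor panel per condition. Fifty thousand cells is enough, and flow measures maturation and death together, whereas bulk qPCR is easily skewed by residual normal cells.

Start with a viability dye, CD45, CD34, CD117, CD11b, CD14 and CD15, adding CD33 if you have room. Look for a gain of CD11b with CD14 or CD15, and a loss of CD34 or CD117, relative to each patient's vehicle control. Check the diagnostic phenotype first, since many NPM1-mutant cases lack CD34 and monocytic cases may already be high for CD11b. Exclude lymphocytes, but keep the myeloid gate broad because maturing cells move out of the CD45-dim blast gate.

Culture in 100 to 200 µL of cytokine-supplemented medium and read at days 5 to 7. Epigenetic agents, such as IDH or menin inhibitors, often need 10 to 14 days or longer. If possible, include duplicate vehicle wells among the twelve. HL-60 or NB4 cells with 1 µM ATRA make a useful CD11b positive control, as primary non-APL samples respond unpredictably.

To limit losses, Fc block and stain in a 96-well V-bottom plate, aiming to acquire at least 5,000 to 10,000 live cells. Use beads for antibody compensation and pooled spare cells for fluorescence-minus-one controls. Add counting beads too, because killing immature blasts raises the CD11b-positive percentage without any differentiation. A rise in absolute mature cell numbers is much more convincing.

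qPCR is the better choice for early target engagement, such as loss of MEIS1 after menin inhibition, or if compound fluorescence interferes with flow. Use a whole well and a low-input RNA kit. Otherwise, spend any spare cells on Giemsa-stained cytospins of the vehicle and best conditions to confirm maturation.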